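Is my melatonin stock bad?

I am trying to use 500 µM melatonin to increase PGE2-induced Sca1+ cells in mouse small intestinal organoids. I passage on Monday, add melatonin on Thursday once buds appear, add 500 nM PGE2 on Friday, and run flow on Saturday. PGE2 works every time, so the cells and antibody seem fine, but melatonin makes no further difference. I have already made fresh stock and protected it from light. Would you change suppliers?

Move the melatonin to Tuesday before buying another bottle. It appears to sustain the YAP activity that organoids generate during their first three days or so, and by Thursday there may be too little left. PGE2 does not need that early activity to give a response. Your control therefore checks the PGE2 and staining while telling you little about responsiveness to melatonin.

From one Monday passage, start half the wells on Tuesday, refresh with or without PGE2 on Wednesday, and analyze on Thursday. Keep the other half on your present calendar. Use the same stock throughout, with vehicle, melatonin, PGE2 and combined wells in both halves.

Take the rise in live Sca1+ percentage that melatonin produces with PGE2, and subtract the rise it produces without PGE2. If this is repeatedly positive only for Tuesday dosing, timing explains your problem. Confirm with Clu and a death stain.

The mechanism is inferred, and the evidence is limited to high-dose melatonin in mouse organoids. Staining untreated wells for nuclear YAP from Tuesday through Friday will show when your own window closes.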